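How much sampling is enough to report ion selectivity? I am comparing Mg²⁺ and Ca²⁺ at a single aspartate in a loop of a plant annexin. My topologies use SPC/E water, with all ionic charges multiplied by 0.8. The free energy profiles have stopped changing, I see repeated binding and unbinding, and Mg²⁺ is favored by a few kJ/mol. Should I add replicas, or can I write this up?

Spend the computer time on acetate instead. Replicas would all share the same parameters, and those could explain your whole difference. A factor of 0.8 works acceptably for Mg²⁺ but can make Ca²⁺ bind carboxylate too weakly, producing about 3 kJ/mol of artificial selectivity.

1. Build one acetate box per ion. Try 0.80 for Mg²⁺ and 0.85 for Ca²⁺, applying the factor to acetate too and keeping the net charge zero.
2. Run well-tempered metadynamics on the ion–carboxyl carbon distance and the ion's water coordination number.
3. Apply standard-volume and activity corrections, then compare with experiment. Aim for roughly −7 to −3.5 kJ/mol for Mg²⁺ and −7 to −2.5 for Ca²⁺, retuning whichever factor misses.
4. Repeat the annexin runs with those parameters, and publish the acetate difference alongside yours.

You have a site preference only if it stands well clear of acetate's. Treat 0.85 as a starting guess, because it has not been checked against measured protein affinities. With targets this broad, a small residual difference settles nothing.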